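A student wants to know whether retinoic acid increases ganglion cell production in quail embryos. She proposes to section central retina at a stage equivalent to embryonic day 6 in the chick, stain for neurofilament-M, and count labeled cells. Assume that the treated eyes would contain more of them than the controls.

**1. What would be wrong with promptly reporting more ganglion cells?**

It could mistake increased neurogenesis for a change in fate. In central chick retina at days 5–6, neurofilament-M is known to label precursors of all neuronal classes. She should treat early quail cells as mixed too, and report them that way.

**2. Could she repair the count by keeping only cells near the vitreal surface?**

She could not. Amacrine and horizontal precursors also move toward that surface, so a cell's location and outline do not reveal its class.

**3. What should she do instead?**

She should match embryos by stage and sections by position, then try Islet1 together with Prox1, which flags horizontal cells. As the count is unvalidated, she should confirm in treated and control quail that Islet1 does not overlap with the amacrine marker AP2α. At the equivalent chick stage, the first cholinergic amacrine cells express Islet1 and evade both Prox1 and AP2α. She should therefore compare her groups on Islet1-positive cells that have neither Prox1 nor choline acetyltransferase.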